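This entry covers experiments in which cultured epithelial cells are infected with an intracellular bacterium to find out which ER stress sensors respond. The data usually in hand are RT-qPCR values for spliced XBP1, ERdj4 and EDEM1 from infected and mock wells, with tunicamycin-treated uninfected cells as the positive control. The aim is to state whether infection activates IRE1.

1. Harvest RNA and protein, with phosphatase inhibitors, at about 1, 4, 8 and 20–24 hours. IRE1 phosphorylation can peak early.
2. Blot phospho-IRE1 (Ser724) and total IRE1, and divide the infected phospho/total ratio by that of time-matched mock. This step matters most, because splicing also needs the ligase RTCB, which Salmonella can lower in HeLa cells. XBP1 and its targets can stay flat while IRE1 signals to JNK.
3. Verify the band by knockdown and set a threshold from replicate variation, so that background is not scored.
4. Measure splicing, RTCB protein and phospho/total JNK together. Tunicamycin in uninfected wells cannot show that infected cells can splice.
5. Compare independent IRE1 siRNAs, KIRA6 (0.5 µM) and 4µ8C (25 µM), because JNK has other activators. Trust knockdown most, since KIRA6 suppresses both kinase and RNase and has off-target effects, while 4µ8C spares the kinase.
6. Score reproducibly raised phosphorylation as active, and report splicing separately. Flat splicing alone means undetermined.

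Results differ between laboratories, and RTCB loss is an unproven explanation, so check whether the two readouts diverge in your model.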